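**Background.** Within half an hour of meeting the cytokine IL-13, B cells phosphorylate the signalling protein STAT6. A truncated receptor supports this step while suppressing later ones, so donors with the strongest signal can respond poorly the next day.

Pancreatic progenitors made from stem cells can carry both accepted identity markers and yet produce few insulin-making cells, possibly because their patterning has shifted towards intestine. In both examples, a milestone is mistaken for the destination.

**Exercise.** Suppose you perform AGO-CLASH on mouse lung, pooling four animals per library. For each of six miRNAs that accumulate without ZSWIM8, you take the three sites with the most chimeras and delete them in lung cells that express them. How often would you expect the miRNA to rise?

**Solution.** These sites were picked at a milestone, and selection there admits everything that will stall afterwards. Binding corresponds to phosphorylation or the markers, and miRNA destruction to the final response. Expect few rises, probably because most bound sites lack the extensive 3′ pairing that changes AGO's shape. Negative results wouldn't show that triggers are absent, since rarer sites went untested. The penalty is unquantified, and laboratories' results differ.

A better design uses chimeras only to show that binding occurs. Retain UTR and noncoding sites with a perfect seed match, at most seven consecutive mismatches after it, and at least six consecutive pairs in the miRNA's last 13 nucleotides. Require positive vertebrate phyloP scores for both paired segments. Rank by the free energy of the 3′ region's pairing alone. Compare where known triggers fall under each ranking, then test three sites per miRNA, still expecting only a minority to validate.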